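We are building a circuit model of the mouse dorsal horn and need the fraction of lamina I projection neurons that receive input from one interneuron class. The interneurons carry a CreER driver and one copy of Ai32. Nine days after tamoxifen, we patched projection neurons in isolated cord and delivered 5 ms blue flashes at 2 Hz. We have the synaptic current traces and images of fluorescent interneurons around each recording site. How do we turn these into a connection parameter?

Start from what produces a response. A connection must exist, and light must fire the presynaptic cell. For a target with one reliable input,

P(response) ≈ P(connection) × P(presynaptic spike).

The responding fraction therefore estimates connectivity only when spike probability is near one.

Spiking requires charging the membrane. A passive cell obeys τ dV/dt = IR − V, with V measured from rest, so a pulse of duration t gives

ΔV ≈ I × R × (1 − exp(−t/τ)),

where I is photocurrent, R is input resistance and τ is the membrane time constant.

Crucially, I grows for weeks after tamoxifen, probably as opsin accumulates. A rough guide for days 7–24 is I (pA) = 9 × days − 53. It applies to one juvenile-induced line in unsliced cord at about 1.3 mW/mm² and should not be extrapolated.

Suppose R is 0.8 GΩ and τ is 25 ms. Day nine gives about 28 pA, or 4 mV per flash, whereas day 22 gives about 145 pA, or 21 mV. Your spike probability may thus be near zero, and the model could omit a real pathway. Dividing by such a small probability cannot rescue the estimate, so collect new data.

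1. Wait at least three weeks after tamoxifen.
2. Measure peak photocurrent at −70 mV with 500 ms of light, plot it against days since induction, and fix one interval for all animals.
3. Measure spike probability and jitter from rest at 0.1, 2 and 10 Hz. Some populations fail at 2 Hz even with lifelong expression.
4. Map at a rate they follow, beginning with ten 5 ms pulses at 0.1 Hz.
5. Identify short, invariant latencies and seek confirmation in tetrodotoxin plus 4-aminopyridine.

Once presynaptic firing is dependable, use the fraction of targets with direct responses as your parameter.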